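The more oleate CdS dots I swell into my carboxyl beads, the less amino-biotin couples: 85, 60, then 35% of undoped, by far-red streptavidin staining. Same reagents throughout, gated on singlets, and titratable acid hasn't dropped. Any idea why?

Most likely the dots are collecting at the bead surface, where they probably bind and block carboxyls. Titration can miss this because protons reach groups that amino-biotin can't, apparently including the dots' own oleate.

Measure capacity at each loading against undoped beads. Couple a pyridyl disulfide amine such as N-APPA using EDC/sulfo-NHS, wash, cleave with 4 mM TCEP for 45 minutes and read the supernatant at 343 nm (ε = 8,000 M⁻¹cm⁻¹), subtracting a no-EDC control. If capacity falls, lower the loading or try burying the dots before adding carboxyls.

Free oleate could also mask the surface. Swell beads with solvent alone and with oleic acid but no dots. If only oleic acid lowers coupling, precipitate the dots twice more and wash the loaded beads with ethanol and 0.05% Tween. Check brightness, since stripping ligand can dim them.

If capacity holds, measure streptavidin depletion from the supernatant: normal binding points to quenching. For poor access, try a longer biotin-PEG-amine.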